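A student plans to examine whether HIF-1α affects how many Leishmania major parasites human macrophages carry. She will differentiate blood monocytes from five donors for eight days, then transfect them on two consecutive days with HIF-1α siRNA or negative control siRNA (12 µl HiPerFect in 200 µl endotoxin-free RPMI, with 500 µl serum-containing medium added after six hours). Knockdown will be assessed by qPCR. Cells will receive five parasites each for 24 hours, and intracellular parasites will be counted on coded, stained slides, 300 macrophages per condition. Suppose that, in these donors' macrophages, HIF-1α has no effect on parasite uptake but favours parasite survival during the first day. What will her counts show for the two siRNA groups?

The count at 24 hours reflects parasites taken up minus those destroyed, with little contribution from replication so early. If uptake is equal and HIF-1α favours survival, removing it should leave fewer parasites.

I wonder whether two rounds of lipid and siRNA could activate the macrophages, through RNA sensing or cell stress. They might somewhat, but both groups receive the same treatment, so this should mainly shift their shared baseline. To erase or reverse the difference, activation would have to clear nearly all parasites in both groups, or one sequence would have to be much more stimulatory than the other. Neither is likely with a routine transfection, and human macrophages are generally permissive to L. major.

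I also ask whether knockdown will be sufficient when she measures only the transcript. HIF-1α protein turns over quickly, so a good fall in mRNA should carry through to protein. Partial knockdown would shrink the difference without changing its direction. Finally, recently killed parasites could still be counted on stained slides, but they lose recognisable structure over hours, so I would expect only some blunting.

Given effective knockdown, her counts should show fewer intracellular parasites per macrophage with HIF-1α siRNA than with control siRNA, and probably a lower percentage of infected cells too. The size of the gap will vary among donors. It will reflect poorer survival, although she would need an early count to demonstrate the equal uptake herself.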